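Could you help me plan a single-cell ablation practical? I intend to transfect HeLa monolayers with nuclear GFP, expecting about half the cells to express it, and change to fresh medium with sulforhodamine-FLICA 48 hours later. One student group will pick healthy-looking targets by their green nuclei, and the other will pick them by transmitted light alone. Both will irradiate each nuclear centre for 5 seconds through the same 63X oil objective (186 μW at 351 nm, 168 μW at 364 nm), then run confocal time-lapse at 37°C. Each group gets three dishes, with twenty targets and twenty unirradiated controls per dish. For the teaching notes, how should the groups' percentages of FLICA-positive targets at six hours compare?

Let's start with the dose. Our two lines total 354 μW, so five seconds delivers about 1.8 mJ. If those powers reach the specimen, that is roughly 1,000 J/cm² even averaged over a nucleus, and far more at the focus. We can expect severe damage through the cell's own UVA absorbers.

Could GFP also sensitize the cells it marks? Ordinary EGFP absorbs weakly at these wavelengths, and its buried chromophore generates reactive oxygen inefficiently. It would have to supply much of the lethal damage to separate our groups, which is unlikely at this dose. About half the transmitted-light targets will express GFP anyway, halving any difference.

Now we go through the rest of the dish. Transfection reagent stresses cells, riboflavin in fresh medium can photosensitize them, and sulforhodamine adds some imaging phototoxicity. Glass and oil absorb some UV. However, both groups share all of these, and our unirradiated cells will reveal background death. FLICA also inhibits the caspases it labels, so continuous exposure may slow apoptosis, but that too applies equally.

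Finally, could aiming differ? HeLa nuclei are roughly 10 to 20 μm across and readily visible at 63X, so students should seldom miss by either method.

For the teaching notes, we should predict similar percentages of FLICA-positive targets in both groups at six hours, probably a majority and well above the unirradiated controls. A trial run will establish the absolute figure. With sixty targets per group, gaps of roughly ten to fifteen percentage points can arise by chance.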